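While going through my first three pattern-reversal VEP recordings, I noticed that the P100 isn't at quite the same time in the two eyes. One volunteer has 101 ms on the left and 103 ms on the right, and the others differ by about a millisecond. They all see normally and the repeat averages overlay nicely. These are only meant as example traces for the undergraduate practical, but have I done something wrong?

No, nothing here suggests a mistake. A difference of one or two milliseconds between the eyes is entirely normal, and 101 and 103 ms are both typical P100 latencies. Your repeat averages overlay nicely, which is the best everyday sign that the recordings are sound.

The two visual pathways are never perfectly matched, and the measurement has some play in it too. The P100 has a rounded top, so a little residual noise or a slight change in fixation can move its highest point by a millisecond or two. Sampling also matters: at 500 Hz, 2 ms is just one sample. If you pick the peak separately in two repeats from the same eye, you will probably find a similar difference.

Clinical laboratories set their own limits, but a difference between eyes usually has to reach roughly 6 to 10 ms before it attracts attention. If a student produces one that large during the practical, check that they are wearing their usual glasses and looking at the fixation mark, give the previously covered eye a minute or two to readjust, and repeat. It is worth telling the class beforehand that these are teaching recordings and cannot diagnose anything.

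I would use the traces you have as they are. Plot both eyes on the same scale with the two repeats superimposed, mark the N75, P100 and N135, and say which way is positive, since textbooks differ. Put the check size, contrast, reversal rate and number of sweeps in the caption, because absolute latency depends on the stimulus and display.

The volunteer with 101 and 103 ms would make a particularly good example. Ask the students to compare the difference between eyes with the difference between repeats, and they will see for themselves how much a normal measurement varies.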